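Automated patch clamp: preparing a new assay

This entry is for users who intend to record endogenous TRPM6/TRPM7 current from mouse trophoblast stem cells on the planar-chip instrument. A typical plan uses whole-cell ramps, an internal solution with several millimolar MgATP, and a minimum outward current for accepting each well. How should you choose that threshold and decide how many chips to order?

Set both for a reduced current, using a pilot chip. MgATP inhibits these native channels whether it enters through a chip or a pipette.

1. Estimate the surviving fraction as 1 / (1 + ([MgATP]/3.2)^1.8), in mM, assuming total block at saturation. Native TRPM6 raises the IC50 only about twofold, so borrowing the insensitivity of heteromers overexpressed in HEK 293 cells could make you reject good wells.
2. Prepare 120 mM Cs-glutamate, 8 mM NaCl, 10 mM HEPES and 2.7 mM EDTA at pH 7.2, and calculate MgATP in WebMaxC. The curve applies to this solution.
3. Interleave wells or runs at 0 and 5 mM MgATP, so that drift affects both alike. Read +80 mV after 400 seconds to allow dialysis.
4. Accept the estimate if about 30% remains. Otherwise titrate and fit your own curve, since the starting one does not suit your conditions.
5. Record in the final assay solution, because changing the chelator or fixing free Mg2+ may alter the numbers. Set the threshold and chip order from those wells.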